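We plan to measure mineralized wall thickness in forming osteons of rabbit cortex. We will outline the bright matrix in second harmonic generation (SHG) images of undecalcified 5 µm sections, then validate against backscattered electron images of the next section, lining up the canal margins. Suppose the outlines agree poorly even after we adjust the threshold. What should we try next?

Your validation assumes that two instruments see the same edge, although they respond to different components. Wherever one component extends beyond the other, both images can be correct and still disagree. No threshold will reconcile them if the unwanted layer gives the stronger signal.

Backscatter shows you mineral, while SHG shows ordered collagen, including any lining the canal ahead of mineralization. In thin sheep sections, this deep osteoid is brighter than mature bone despite its far sparser fibrils, possibly because mineral suppresses some of the signal. Support is limited, so in rabbit treat it as a suspicion. If it applies, your walls will measure too thick, and raising the threshold will erase real bone before it removes the osteoid.

Next, put a single section through both instruments, since the band is only around 8 µm wide and changes from one section to the next. Do SHG first, unstained, with the gain set on the canal lining. Stop aligning the canal margins, as osteoid may not appear in high-energy backscatter, and match osteocyte lacunae instead. If the suspicion is right, the overlay should show a bright ring on the canal side of the mineral edge, though perhaps not in every osteon. Check between crossed polarizers for birefringent bands continuous with the lamellae, record that ring as deep osteoid, and measure the wall only as far as the mineral extends.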